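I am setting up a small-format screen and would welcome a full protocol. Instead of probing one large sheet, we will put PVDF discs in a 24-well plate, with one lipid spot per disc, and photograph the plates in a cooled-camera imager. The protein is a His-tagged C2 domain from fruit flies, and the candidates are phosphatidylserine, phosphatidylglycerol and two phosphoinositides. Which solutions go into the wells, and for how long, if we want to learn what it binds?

The first liquid in each well should contain both the blocker and your C2 domain. It is tempting to block all the discs in advance, but that can make a real ligand look negative. Head groups are tiny beside blocking proteins and may get covered, although this explanation is unproven. With simultaneous addition, your domain has a chance at the lipid while the far more plentiful blocker coats the PVDF.

1. Dissolve the lipids in 65:35:8 chloroform:methanol:water at 10, 1, 0.1 and 0.01 mg/mL. Spot 0.5–1 µL per disc outside the plate, and dry for 30–60 minutes.
2. Include discs for solvent alone, a nonbinding lipid, an unrelated His-tagged protein and a known binding pair.
3. Make PBST, which is PBS with 0.1% Tween 20, and dissolve BSA in it to 3% that day. Add the protein at 1–5 µg/mL and fill the wells.
4. Drop in the dry, unblocked discs. Keep them covered with liquid and rocking for 1.5 hours at room temperature.
5. Give them four 10-minute washes in PBST.
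6. Apply anti-His and then HRP-conjugated secondary antibody, each for an hour at room temperature in blocking buffer, with the same four washes after each.
7. Add chemiluminescent substrate and image below saturation.

For faint discs, use more concentrated lipid. A bigger drop mostly spreads farther, and more protein invites background and spurious signals.

The case for this order is narrow and mostly qualitative, so I cannot predict the gain in your plates. In the pilot, add a pre-blocked set, match its time with the protein, and photograph both sets together. Whichever you adopt, test new interactions by liposome sedimentation or microscale thermophoresis before you report them.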